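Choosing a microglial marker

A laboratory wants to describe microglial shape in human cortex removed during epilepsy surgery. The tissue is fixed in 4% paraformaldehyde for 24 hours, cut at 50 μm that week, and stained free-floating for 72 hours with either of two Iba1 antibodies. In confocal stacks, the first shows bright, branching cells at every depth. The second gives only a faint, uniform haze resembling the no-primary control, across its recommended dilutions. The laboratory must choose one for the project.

Most workers would adopt the first antibody and set the second aside, and here that is correct.

Rejection after a single incubation is premature when brain has spent years in fixative. In such material, usable antibodies may label weakly or only superficially, possibly because they become depleted or move slowly through heavily cross-linked tissue. Those sections merit 18–24 hours of ultraviolet exposure beforehand to reduce autofluorescence, and one or two extra 72-hour rounds of fresh primary at normal dilution. At 100 μm, they receive three primary and two secondary rounds.

This specimen, however, was fixed for one day, so prolonged fixation cannot explain the failure. The images agree, since the second antibody produces no recognizable cells even at the exposed surfaces, while the first shows that Iba1 is present and reachable throughout.

Proceed with the first antibody and the existing single incubation. Include no-primary controls in each batch, keep acquisition settings consistent, and trace cells whose processes lie within the stack. There is no reason to add days of incubation.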